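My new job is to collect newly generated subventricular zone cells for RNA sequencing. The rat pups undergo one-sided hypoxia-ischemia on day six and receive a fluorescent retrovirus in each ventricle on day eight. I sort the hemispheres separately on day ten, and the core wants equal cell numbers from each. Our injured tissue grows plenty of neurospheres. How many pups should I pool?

Ordinarily I would scale the pools from neurosphere yield, but that reflects rare, resistant stem cells. The virus mostly enters dividing progenitors, which will just have been depleted, so I should expect the injured sort to run short. I will sort a few pups first, divide injured fluorescent counts by contralateral counts to get R, and pool about 1/R times as many injured hemispheres. The evidence is too narrow to borrow anyone else's ratio. Later, I must multiply any cell type's fold enrichment by R before claiming that its numbers grew.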